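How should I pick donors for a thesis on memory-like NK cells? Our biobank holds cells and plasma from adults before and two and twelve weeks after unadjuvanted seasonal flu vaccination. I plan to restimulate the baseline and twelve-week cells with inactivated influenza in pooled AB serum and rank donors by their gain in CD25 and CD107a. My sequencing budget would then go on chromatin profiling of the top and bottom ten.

That ranking could spend your budget on noise. Both markers come up with antigen in pooled serum even at baseline. With the serum unchanged, vaccination adds little CD107a and no CD25.

For a thesis about altered cells, use IFN-γ, and move your main comparison to two weeks, because the rise wanes by twelve. Thaw visits together, rest them for 4–6 hours, and culture for 18 hours with and without antigen in one serum lot, adding monensin and brefeldin A for the last three. Split donors by cytomegalovirus status, as the rise occurs mainly in seronegative people. Many individuals show none, so design around groups.

Treat antibody effects as a separate chapter. Put pre- and post-vaccination plasma on the same baseline cells and read CD107a, analysing each vaccine type on its own.

Labs don't all get the same results, so rehearse both assays on several donors, checking whether IgG depletion lowers CD107a and CD25 while sparing IFN-γ. Then commit your sequencing to paired baseline and two-week samples from the group whose IFN-γ rises.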